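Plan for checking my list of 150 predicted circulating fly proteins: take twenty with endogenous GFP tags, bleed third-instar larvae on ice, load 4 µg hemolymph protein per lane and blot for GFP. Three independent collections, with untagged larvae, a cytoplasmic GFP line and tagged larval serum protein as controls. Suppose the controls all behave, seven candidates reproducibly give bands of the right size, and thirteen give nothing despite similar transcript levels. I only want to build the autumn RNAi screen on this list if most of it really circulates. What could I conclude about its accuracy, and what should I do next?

Four micrograms of third-instar hemolymph protein represents only a fraction of a microliter, and much of it is larval serum protein. If a lane holds about 0.1 µl, a 50 kDa fusion circulating at one nanomolar contributes about five picograms, which an ordinary GFP blot could easily miss. Many signaling proteins work at or below that concentration. Tagged serum protein is so abundant that its band says almost nothing about whether you could see them.

Similar transcript levels do not make the thirteen blanks more informative. Concentration in hemolymph also depends on translation, secretion, capture by tissues and clearance, so equally transcribed proteins can differ by orders of magnitude. The seven positives are much firmer. Untagged larvae exclude antibody cross-reaction, the cytoplasmic GFP control argues against leakage from cells, and correct sizes across three collections make a sporadic artifact unlikely.

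You would therefore have evidence that at least 35% of the tested candidates circulate, with the rest unresolved. That is compatible with both a poor list and an excellent one. Just four missed proteins would turn the sample into a majority, and repeating the same blot would not find them. Loading much more crude hemolymph would mainly overload the gel with serum protein.

Keep the list for now and retest the thirteen by GFP immunoprecipitation from tens of microliters of pooled, cell-cleared hemolymph, carrying your existing negative controls through the enrichment. Spike a dilution series of purified GFP into untagged hemolymph and process it identically, so that each blank has a known detection limit. If the total rises to about fifteen of twenty, build the screen on the list, provided the tagged lines are reasonably representative. If it stays near seven despite picomolar sensitivity, a majority remains unsupported, and you should screen only validated candidates. A total near half would be too uncertain in a sample of twenty to meet your condition, so take the narrower screen in that case too.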